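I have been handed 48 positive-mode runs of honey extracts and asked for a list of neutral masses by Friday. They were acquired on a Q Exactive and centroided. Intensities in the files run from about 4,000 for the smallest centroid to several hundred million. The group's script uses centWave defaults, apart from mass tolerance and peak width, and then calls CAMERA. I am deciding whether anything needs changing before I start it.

A hasty answer would blame centWave's prefilter for any missing masses and order a needless rerun. That filter causes trouble when real adducts cannot reach 100 in three scans, as in centroided TripleTOF data, leaving CAMERA with lone protonated ions. My smallest centroid is about 4,000, forty times the threshold, so no companion in these files can be rejected for falling below it. I will leave `prefilter = c(3, 100)` in place, run the script as written, and check a few known honey constituents as I normally would.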